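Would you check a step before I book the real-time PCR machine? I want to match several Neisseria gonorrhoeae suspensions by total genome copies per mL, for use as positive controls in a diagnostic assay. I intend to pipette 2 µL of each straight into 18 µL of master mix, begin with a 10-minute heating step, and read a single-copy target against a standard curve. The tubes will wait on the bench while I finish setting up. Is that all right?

Your endpoint is total DNA, measured in one undivided reaction. PCR reagents do lyse gonococci, which can be a problem in digital assays that separate cells from free DNA, where released fragments may drift into different wells. Here you mean to count both pools together, and anything released on the bench stays in the tube where it will be amplified. Your heating step is meant to open the cells anyway.

Run the standards, a no-template control and a dilution to check for inhibition, and add the suspensions directly to master mix as planned.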